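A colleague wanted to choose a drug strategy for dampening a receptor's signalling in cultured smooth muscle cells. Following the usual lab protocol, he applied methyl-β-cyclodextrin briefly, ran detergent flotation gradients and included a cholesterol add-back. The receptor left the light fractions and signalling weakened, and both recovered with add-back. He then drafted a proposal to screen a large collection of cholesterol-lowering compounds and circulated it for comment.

The screen assumes that cholesterol loss caused the effect, and these experiments have not shown that. Cyclodextrin also takes up other lipids. Under mild conditions, a receptor can leave resistant membranes as phosphatidylcholine and sphingolipid shares decrease, with no visible decrease in bulk cholesterol. Supplying cholesterol may nevertheless bring it back, perhaps by restoring order. Adding only a cholesterol assay would leave those other losses unseen.

Before buying compounds, he should repeat the work at least three times independently, with vehicle, treated, add-back and time-matched recovery dishes parallel to the gradient dishes. After washing the cells, breaking them without detergent and removing nuclei, he should sediment membranes for an hour at 100,000 × g. These provide protein and cholesterol values, plus total receptor and flotillin blots to reveal any protein loss.

The decisive addition is a chloroform and methanol extraction of every sample, followed by quantitative mass spectrometry of phosphatidylcholine and sphingolipids. Each lipid should be normalised to milligrams of protein, since percentages shift whenever any class is removed. Its fractional loss is then 1 − treated/vehicle. Whatever the cholesterol reading, he should run gradients at the existing dose and calculate buoyant signal over total signal for receptor and flotillin.

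The proposal gains support if cholesterol alone decreases and add-back returns it and the receptor's behaviour to control levels. Until then, or if other classes decrease, he has a cyclodextrin-sensitive effect that cholesterol loading reverses. Cholesterol above control after add-back, or other lipids remaining low, would raise the possibility of compensation. He should also reproduce the shift by reducing cholesterol synthesis before committing to the screen.

The evidence here is limited and laboratories disagree, so only his own measurements can show which lipids these cells lose. Whole-membrane values may hide a plasma membrane deficit. Finally, even a confirmed displacement would not prove that displacement is what weakens signalling.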